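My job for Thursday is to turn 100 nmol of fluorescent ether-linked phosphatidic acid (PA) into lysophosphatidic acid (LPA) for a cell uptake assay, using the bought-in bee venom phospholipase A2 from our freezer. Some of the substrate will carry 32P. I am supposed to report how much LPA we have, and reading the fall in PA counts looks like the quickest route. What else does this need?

This substrate can also give a product that runs as monoglyceride, invisible by 32P, so falling PA counts could flatter my yield. I'll divide the LPA's own counts by the decay-corrected specific activity instead.

I also need nonradioactive incubations, plus and minus enzyme, on one primuline-stained plate run in hexane/diethyl ether/acetic acid, 60:40:1. The least monoglyceride that would affect uptake goes alongside and must be visible off the origin. Should both extracts show it, I troubleshoot stock and handling. Should only the digest, I purify. Should neither, the batch goes to the cells.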